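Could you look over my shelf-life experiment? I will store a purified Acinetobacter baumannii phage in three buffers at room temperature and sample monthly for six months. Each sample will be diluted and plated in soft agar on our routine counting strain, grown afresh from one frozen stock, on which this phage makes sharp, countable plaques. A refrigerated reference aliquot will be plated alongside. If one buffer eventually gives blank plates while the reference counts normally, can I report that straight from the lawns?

Yes, ordinary plaque counts suit this experiment. Blank A. baumannii lawns are a concern when you are deciding whether an unfamiliar strain is resistant, because certain phages replicate in liquid on strains that show no plaques. You are using an established plaquing host throughout, and your reference aliquot shows that each month's lawns are working. A falling count therefore measures loss of plaque-forming activity in storage. Growing the samples in broth first would amplify the survivors and erase the number you want.

Prepare three tubes per buffer and titre them on day zero. At each sampling, choose plates with well-separated plaques, multiply the count by the fold dilution, and divide by the millilitres plated. Plot the logarithm of the fraction remaining against time.

When even undiluted material gives no plaques, report it as below the detection limit. With 0.1 ml plated, a single plaque corresponds to 10 plaque-forming units per ml. Run the experiment as designed and choose the buffer that preserves the most activity.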